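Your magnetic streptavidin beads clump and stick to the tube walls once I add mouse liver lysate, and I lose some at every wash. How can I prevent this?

The likeliest cause is lipid and debris in the liver lysate, with genomic DNA next, so clear it more thoroughly before adding the beads. Spin at 16,000 to 20,000 g for 15 minutes at 4 °C, take the middle layer without disturbing the fat or pellet, and spin again. If the lysate is stringy, sonicate briefly or treat it with Benzonase and 2 mM magnesium before spinning, leaving out EDTA. A greasy film on the tube points to lipid, whereas beads trailing in threads point to DNA.

Dilute to about 1 to 2 mg/ml protein and use low-binding tubes. Keep detergent present throughout, such as 1% Triton X-100 during binding and 0.05 to 0.1% Tween 20 in otherwise detergent-free washes, because beads cling to plastic in plain buffer. Try binding for one to two hours rather than overnight, as liver proteins tend to precipitate with time.

At each wash, pulse-spin to recover beads from the cap, leave the tube on the magnet for two to three minutes, and remove the liquid without letting the beads dry. If they still clump, wash with RIPA buffer, provided you don't need to preserve complexes. For mass spectrometry, save the detergent-free washes until last and do them quickly.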